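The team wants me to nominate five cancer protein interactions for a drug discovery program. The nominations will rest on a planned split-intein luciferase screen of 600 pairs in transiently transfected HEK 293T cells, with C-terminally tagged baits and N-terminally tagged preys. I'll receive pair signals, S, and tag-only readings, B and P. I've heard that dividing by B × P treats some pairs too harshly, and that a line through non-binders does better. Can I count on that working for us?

Yes, for getting a better ranking. With these cells, this transfection method and these tag positions, the fitted score tells real interactions from negatives better than raw or divided signal does. Background goes up only around fivefold for a tenfold larger B × P, so division could cost us a good target merely for having bright controls.

I need to request dozens of presumed non-binding combinations in the same run, spread over the candidates' products. Those alone determine the line log S = α + β·log(B × P). Each candidate then gets log S − α − β·log(B × P). I'll verify that negatives set aside from fitting score flat across the range, and note any candidate that requires extrapolation.

A better ranking will still be incomplete. About half of genuine interactions fall short of a bar that rejects all negatives, so I won't tell the team that a low score rules a target out. I'll order the negative pairs now and draw the five nominations from the top scorers within the calibrated range.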